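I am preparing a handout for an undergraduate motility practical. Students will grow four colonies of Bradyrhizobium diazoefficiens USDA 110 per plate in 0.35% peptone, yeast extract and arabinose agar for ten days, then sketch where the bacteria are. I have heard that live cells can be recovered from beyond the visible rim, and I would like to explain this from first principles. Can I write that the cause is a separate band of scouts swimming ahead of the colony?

No, that wording goes too far, although the cells are there. Expect about 10⁷ CFU/ml at 4 mm beyond the rim and about 10⁸ CFU/ml in the clear centre.

Start with how each observation arises. Agar looks cloudy only when enough cells scatter light, so the rim marks a threshold of visibility. A viable count detects far sparser cells. Now imagine an ordinary colony whose density tapers below that threshold, and another with a separate, faint band ahead of it. Both give colonies from clear agar, so such a count cannot choose between them. Swimming is the likeliest way for the cells to arrive in either picture.

Have students sample at 16, 8, 4 and 2 mm, working inward with fresh tips, alongside an uninoculated plate. They should disperse the agar, plate 20 µl drops of tenfold dilutions and count after five days. CFU/ml equals colonies per drop divided by (0.02 ml × total dilution).

In the handout, write: "Live cells lie beyond the visible rim, most likely having swum there," and leave the scouts out.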